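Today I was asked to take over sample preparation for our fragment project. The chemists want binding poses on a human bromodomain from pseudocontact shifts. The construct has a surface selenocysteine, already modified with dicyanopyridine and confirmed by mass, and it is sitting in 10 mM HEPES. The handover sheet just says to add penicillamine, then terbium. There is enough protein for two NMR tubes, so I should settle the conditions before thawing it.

How much penicillamine, and in what? Ordinary cyanopyridine chemistry would have me add a few millimolar to the existing buffer. But I need two condensations, and on this tag they are sluggish and salt-dependent. Dilute aminothiol without salt may achieve nothing overnight, and even with salt I should expect a single addition below 100 mM. Selenocysteine speeds up the attachment, which is already done.

So I must deliberately put in **NaCl to 300 mM and penicillamine to 0.5 M**. The rest will be 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, with the mixture set to pH 7.5. Half an hour at 25 °C should do it.

What is known about salt here is only qualitative, so I'll try an aliquot first. I want 264 Da above the present mass. If I get 132, I'll recheck those two concentrations before extending anything.

After full conversion I can desalt, measure absorbance at 280 nm with 5400 M⁻¹ cm⁻¹ added to the coefficient, and titrate terbium to about 0.6 per tag.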